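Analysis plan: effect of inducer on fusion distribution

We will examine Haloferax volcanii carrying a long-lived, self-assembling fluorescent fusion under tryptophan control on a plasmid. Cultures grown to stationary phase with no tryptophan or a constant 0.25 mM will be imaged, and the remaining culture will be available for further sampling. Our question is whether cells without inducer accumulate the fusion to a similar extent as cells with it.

Background-subtracted focus intensity, spot size and spots per cell will be the primary outcomes, measured at identical, unsaturated settings. The percentage of cells with foci cannot answer our question, because stationary-phase leak can produce foci just as often, although they are multiple, small and about tenfold dimmer. That ratio is provisional, so we will measure it.

We will also image 0, 6, 12 and 18 hours after dilution into matching fresh medium. Uninduced spots should clear by about 12 hours. Single bright foci that persist will be classed as probable aggregates, prompting weaker or shorter induction.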